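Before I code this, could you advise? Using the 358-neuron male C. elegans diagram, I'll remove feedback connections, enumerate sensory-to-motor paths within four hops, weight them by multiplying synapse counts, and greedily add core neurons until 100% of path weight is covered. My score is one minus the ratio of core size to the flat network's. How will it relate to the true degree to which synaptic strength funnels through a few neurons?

At first sight, the score should track funnelling: if a few neurons carry most of the weight, the greedy search picks them first and the core looks small. The trouble is stopping at 100%. Every path has positive weight, so you must cover them all, and a chain of single synapses becomes as compulsory as one weighted in the thousands. Strength then affects only the order of selection.

Would that add many neurons? Very likely, because weak connections are plentiful and four hops allow many routes around the hubs. Any direct sensory-to-motor connection also forces one of its endpoints into the core. A dozen neurons could cover most of the weight while many dozens more are needed for the remainder. Meanwhile, the flat core is limited to roughly the smaller of the sensory and motor sets, so the ratio moves towards one.

Your score will therefore understate strength funnelling, probably badly, and mostly reflect which connections exist. Use about 90% coverage for both networks, and sweep the threshold to check stability.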